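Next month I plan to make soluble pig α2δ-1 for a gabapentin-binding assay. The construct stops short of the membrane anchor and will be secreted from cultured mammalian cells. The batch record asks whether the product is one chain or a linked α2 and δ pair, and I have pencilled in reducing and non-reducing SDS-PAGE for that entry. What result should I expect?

Most people would first look for a lower band in the reduced lane and take it as δ coming off. I can't fill in the record that way. Soluble, truncated human α2δ-1 from HEK293-EBNA cells drops about 20 kDa on reduction yet is mostly uncleaved, and what makes it run faster is unknown.

A similar soluble porcine construct is also uncleaved, so one chain is my working expectation. My truncation and host may differ, though, so I need to check both the processing and the gel behaviour in my own material.

First, I need a way to see the C-terminal end. That means a δ antibody that recognises pig protein, or a C-terminal tag. A tag at the N-terminus would remain on the big chain in either case.

Second, I'll heat two aliquots equally, one with DTT and one without, and blot them from a gel that keeps 10–25 kDa products. If the reduced main band still lights up, it is uncleaved wherever it runs. If the signal relocates to a small band, that indicates cleavage. A weak small band beneath a strongly labelled main band would probably be a minor cleaved population.

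Third, I'll hold the protein overnight at 4 °C in PBS with and without 10 mM DTT, desalt it, and request linear-mode MALDI-TOF in sinapinic acid. I'll subtract one measured mass from the other, because glycans make the sequence mass a poor reference. Cleavage should remove the mass of my construct's δ portion plus its sugars.

Fourth, if the two tests conflict, I'll start by trying the reduction again under denaturing conditions, in case surviving disulphides are holding cut chains together.

I won't quote a percentage from these tests. I'll enter "cleaved" if the main species loses its C-terminus and the predicted mass, and "mostly single-chain" if it keeps both.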